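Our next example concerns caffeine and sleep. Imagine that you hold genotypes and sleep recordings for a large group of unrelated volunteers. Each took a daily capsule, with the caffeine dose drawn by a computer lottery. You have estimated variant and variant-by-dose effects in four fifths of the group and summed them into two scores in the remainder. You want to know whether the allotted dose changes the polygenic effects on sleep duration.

Before we multiply anything, ask where the exposure came from. Had we recorded habitual coffee drinking, we would have a heritable exposure, and sleep might modify the genetic effects on it. Intake would then contain a genetic value times sleep, so multiplying it by the interaction score would put sleep on both sides of our regression. In that case we would use the polygenic score for intake in the product and test both directions.

But a lottery chose these doses. Neither a volunteer's genes nor their sleep could influence the draw, so we know the direction and can run the ordinary test. In the held-out fifth, standardize the additive score S_add and the interaction score S_int, and fit:

sleep ~ S_add + dose + S_int + S_int×dose + covariates

Test whether the product's coefficient is zero. Use robust standard errors, because sleep may be more variable at high doses, and unequal variance can inflate false positives. A polygenic score for the allotted dose would be pure noise, so the dose itself belongs in the product.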